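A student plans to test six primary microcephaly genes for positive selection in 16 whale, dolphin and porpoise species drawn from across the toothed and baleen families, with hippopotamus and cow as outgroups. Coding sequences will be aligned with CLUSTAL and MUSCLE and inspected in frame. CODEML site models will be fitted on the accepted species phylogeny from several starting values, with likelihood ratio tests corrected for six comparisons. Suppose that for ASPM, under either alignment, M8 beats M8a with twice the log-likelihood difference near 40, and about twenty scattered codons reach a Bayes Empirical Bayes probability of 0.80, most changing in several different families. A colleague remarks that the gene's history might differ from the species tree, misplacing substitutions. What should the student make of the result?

I start with what these codon models were built for: well-aligned coding sequences, divergent enough to be informative but unsaturated, and sharing one tree. Cetacean ASPM is long and only modestly diverged, and both alignments agree. The shared tree is less certain, because rapid radiations among dolphins and rorquals allowed incomplete lineage sorting and some introgression.

A variant inherited along a discordant branch could be counted as two substitutions, inflating that codon's apparent rate. How much of that would I need? A statistic near 40 is far above the corrected threshold of roughly 6 or 7, so most of the signal would have to be artefactual. Discordance mainly rearranges close relatives across short branches containing few substitutions, and it affects synonymous changes too. Here, scattered codons change repeatedly in different families, most separated by much longer histories. I could see it explaining a few sites, but hardly that whole pattern.

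I also note that 0.80 is a lenient cutoff, so some listed codons may be wrong, although the gene-level test does not depend on it.

I would report strong evidence of positive selection on ASPM in cetaceans, treating the individual codons as candidates. Refitting on the ASPM gene tree is an easy answer to the colleague, and I expect significance to survive.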